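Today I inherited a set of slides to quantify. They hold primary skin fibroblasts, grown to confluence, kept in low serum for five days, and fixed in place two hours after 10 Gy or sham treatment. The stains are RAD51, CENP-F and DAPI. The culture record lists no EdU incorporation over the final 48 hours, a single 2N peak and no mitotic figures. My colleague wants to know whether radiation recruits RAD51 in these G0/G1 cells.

I need to know whether the phase I see on the slide is the phase that received the dose. Those can differ in a growing culture, where cells irradiated in G2 or mitosis divide and hand their damage to daughters that score as G1. That situation calls for a parallel culture held in nocodazole from before exposure until fixation.

Here, two days without EdU incorporation, together with no 4N population and no mitoses, show that the cultures were not dividing. There is no pool of cells to supply such daughters, so a mitotic block would add nothing. I can score the slides as they are.

I will code the slides, fix one focus threshold for all of them, and count about 200 intact, CENP-F-negative nuclei per condition in each replicate. The result will be the irradiated positive fraction minus the sham fraction. Where foci merge, I will also report total focus area multiplied by mean focus intensity. Any increase can be assigned to these resting cells, though it would not demonstrate completed recombination.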